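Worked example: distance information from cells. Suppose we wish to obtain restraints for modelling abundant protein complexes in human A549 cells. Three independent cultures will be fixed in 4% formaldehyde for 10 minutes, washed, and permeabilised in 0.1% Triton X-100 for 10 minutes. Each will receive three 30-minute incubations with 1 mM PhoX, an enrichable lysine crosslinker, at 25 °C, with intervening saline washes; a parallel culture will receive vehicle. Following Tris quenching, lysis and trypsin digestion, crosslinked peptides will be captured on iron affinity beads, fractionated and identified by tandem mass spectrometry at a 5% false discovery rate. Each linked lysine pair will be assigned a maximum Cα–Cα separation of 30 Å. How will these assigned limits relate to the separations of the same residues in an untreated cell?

PhoX has a rigid spacer of about 5 Å. Adding two extended lysine side chains gives a Cα–Cα reach of roughly 18–20 Å, so a 30 Å limit leaves about 10 Å for backbone movement.

The links form in fixed, permeabilised cells, so we should ask whether the residues have moved beforehand. To invalidate a restraint, treatment would have to bring together residues that normally stay more than 30 Å apart. Formaldehyde forms short bridges between groups already close together and generally preserves protein folds and assemblies. Because it is applied first, it also restrains complexes during detergent treatment and the 90 minutes of crosslinking. Small local shifts fit within the allowance, and repeated PhoX additions increase yield without extending its reach.

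Roughly 5% of identifications will be false at the level where the error rate is set, and flexible regions may report occasional conformations, so modelling should tolerate a few violations. For the great majority of pairs, 30 Å will be a valid upper bound on the separation in an untreated cell, with many lying considerably closer.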